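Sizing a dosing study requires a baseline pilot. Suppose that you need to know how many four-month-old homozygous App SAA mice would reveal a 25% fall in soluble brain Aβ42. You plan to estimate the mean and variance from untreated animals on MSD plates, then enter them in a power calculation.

1. Run the pilot with the V-PLEX 4G8 kit, because readings near the detection floor distort variance. Picking 6E10 to avoid the Arctic mutation in the 4G8 epitope gives you the less sensitive kit for these brains, although the margin is uncertain.
2. Record Aβ42/Aβ40 with each concentration, so that shared detection effects divide out.
3. Before setting any target against wild-type concentrations, compare recovery of equal Arctic and mouse peptide spikes, which may read differently.
4. Calculate group sizes from the pilot, and keep the 4G8 kit for the dosing study.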